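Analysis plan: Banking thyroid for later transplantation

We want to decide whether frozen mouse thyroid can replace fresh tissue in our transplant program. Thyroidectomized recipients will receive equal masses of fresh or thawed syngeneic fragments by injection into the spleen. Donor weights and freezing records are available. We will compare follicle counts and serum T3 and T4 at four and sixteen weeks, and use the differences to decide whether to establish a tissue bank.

Most people would first mince to 0.2 mm to improve oxygenation. Such fragments tend to vanish, however, and failure in both arms would conceal any freezing effect. Because splenic grafts are perfused in about two days, we will use 0.7 mm pieces, which deform through a 20G needle's slightly smaller bore. Findings differ among laboratories, so a pilot will check survival and bleeding, with 0.5 mm and 23G as the fallback. We will base the banking decision on week sixteen, since frozen tissue can lag early.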